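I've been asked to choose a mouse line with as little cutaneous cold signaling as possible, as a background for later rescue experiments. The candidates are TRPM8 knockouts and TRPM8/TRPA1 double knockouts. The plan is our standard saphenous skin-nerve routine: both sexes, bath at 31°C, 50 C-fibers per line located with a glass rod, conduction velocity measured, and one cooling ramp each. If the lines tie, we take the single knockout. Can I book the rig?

I'm supposed to certify that something is nearly absent, using a few dozen units picked for an unrelated property. A sample like that describes the majority well, but can easily contain no member of a small minority. If that minority responds far more strongly than the rest, I lose much more signal than its numbers suggest.

How much could hide? A class that never appears in n units could still be about 3/n of the population, so 6% here. And TRPM8 knockouts do retain sparse, rapidly adapting fibers that fire about three times as much as ordinary cold responders. A rod search can miss even the mechanosensitive ones, probably just because they're scarce. Thin evidence suggests that double knockouts are depleted of them. I could record the same weak responses in both lines, call a tie, and choose the noisier background.

So the plan needs a separate cold search in both lines. I'll run both searches at 33–35°C, since 31°C may obscure thresholds near 32°C, and raise the flow for quick rewarming. I'll pass a 1 cm³ ice cube just above the corium without touching it, ring any spot that fires briskly, confirm a single unit, let it rewarm, and cool it to about 7°C over 60 seconds. I need rig time for at least 100 filaments per line, logging the negatives too. The percentage of responders will still come from the rod sample alone.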